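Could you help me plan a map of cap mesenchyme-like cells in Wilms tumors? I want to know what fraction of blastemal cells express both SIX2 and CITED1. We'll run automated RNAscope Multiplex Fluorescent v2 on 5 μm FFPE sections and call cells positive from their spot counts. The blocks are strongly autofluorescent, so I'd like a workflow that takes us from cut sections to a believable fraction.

Your fraction depends on detecting both transcripts, since weak staining of either can move a cell out of the double-positive group. The main choice is therefore when to remove the background. Photobleaching during pretreatment gives poorer staining, on informal evidence, so hybridize and complete AMP1–3 first.

Then pause, rinse in PBS and lay the slides in a clear dish with 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Illuminate them on a white lightbox for 30 minutes. Wash well with sterile deionized water and wash buffer before returning them for the HRP reagents and fluorophores.

This order yields automatically countable spots in human kidney tumors. How much signal it retains is an open question, as is its performance on scarce transcripts. Before setting positivity thresholds, compare bleached and unbleached neighboring sections with POLR2A and dapB at fixed settings. Look for less background, clean dapB and preserved POLR2A counts after subtracting dapB. Once those criteria are met, bleach the cohort after AMP3 and score double-positive cells within the blastema.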